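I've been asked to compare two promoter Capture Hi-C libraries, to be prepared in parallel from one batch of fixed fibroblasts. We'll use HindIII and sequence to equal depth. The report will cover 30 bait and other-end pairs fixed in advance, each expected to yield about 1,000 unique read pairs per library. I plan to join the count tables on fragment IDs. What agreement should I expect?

Matching independent samples at exact coordinates makes me pause. When counts are thin and an algorithm picks the highest point, noise can decide where that point lands. That's how good replicates can call one loop several fragments apart. Labs report mixed experience, so for separately called lists I'd check nearest-call distances and allow something like 20 kb.

Here, though, nothing picks a highest point. The coordinates are set beforehand and can't move, and the counts are ample. Poisson noise on 1,000 is about 3%, or roughly 4.5% on the difference between two libraries.

I'll therefore expect most pairs to agree within about 10%, plus whatever library preparation adds. I'll join on the exact IDs, scale for library size, and plot one set of counts against the other.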